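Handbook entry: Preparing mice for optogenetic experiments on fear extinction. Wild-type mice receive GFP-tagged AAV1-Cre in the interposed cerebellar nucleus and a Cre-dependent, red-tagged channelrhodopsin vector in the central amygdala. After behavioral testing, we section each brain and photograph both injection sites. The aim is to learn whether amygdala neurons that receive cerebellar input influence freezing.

1. Inspect the entire parabrachial nucleus on the Cre-injected side. Even from a contained spot, virus can reach it, probably along the superior cerebellar peduncle, and its neurons can pass Cre to the amygdala.
2. Compare its nuclear GFP with the injection core and ventrolateral thalamus at identical settings. Transsynaptic cells are dim, so core-like brightness roughly indicates direct infection.
3. Exclude substantially infected mice, because you may have stimulated neurons selected by their parabrachial input.
4. Confirm the projection retrogradely before calling any effect cerebellar, since even trace Cre activates opsin expression.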